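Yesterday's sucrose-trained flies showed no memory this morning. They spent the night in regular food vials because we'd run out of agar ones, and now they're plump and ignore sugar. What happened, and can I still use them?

They're most likely just full, and yes, you can probably still use them. Flies only act on a sugar memory when they're hungry, so a night on food hides it without necessarily erasing it. A single odour and sucrose session can leave a memory lasting days, which usually shows again after starvation.

1. Move them off food now, keeping the reciprocal groups separate. You don't need agar, as an empty vial with tissue or filter paper dampened with water works well. Pour off any free water and don't let it dry out.
2. Starve them for about 24 hours at their usual temperature. Well-fed flies, especially females, may need 30 hours or more, so check them morning and evening and stop if they begin to weaken or die.
3. Before testing, offer a few spare flies dyed sucrose for five minutes. If most feed promptly, the rest are ready. Otherwise, wait another four to six hours and try fresh spares.
4. Test flies that haven't been through the maze, if you have any. This morning's test exposed them to the odour without reward, which can weaken the memory, so score any retested flies separately.
5. Run a freshly trained, hungry group alongside to confirm that the odours and maze are working.

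If the score comes back, satiety was masking it, though it may be lower than your usual 24 hour value. If it stays at zero in clearly hungry flies while the fresh group performs, either the memory has faded or yesterday's training didn't take, and it's time to start a new batch. If the fresh group fails too, check the sugar papers, odours and airflow.

Record these as a roughly 48 hour test with feeding and restarvation, and don't pool them with your standard data, since feeding after training also changes how the memory is consolidated. If you need the 24 hour result, start starving a new cohort on damp paper today.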